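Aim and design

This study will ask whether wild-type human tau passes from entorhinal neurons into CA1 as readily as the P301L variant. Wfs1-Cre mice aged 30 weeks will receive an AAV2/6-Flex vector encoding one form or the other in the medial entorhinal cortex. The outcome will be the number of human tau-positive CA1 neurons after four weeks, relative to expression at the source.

Ordinarily the Cre line would be taken to define the route, but it does not by itself exclude the dentate gyrus. P301L tau injected at DV −3.7 mm reaches the dentate with reduced CA1 labeling, whereas −3.3 favors CA1 and largely spares the dentate. A placement difference could therefore pass for a variant difference.

We will target DV −3.3 at AP −4.85 and ML +3.45 mm, using 700 nl at about 3.3 × 10^11 genome copies/ml. Whether wild-type tau follows the same pattern is unknown, so each construct will first be piloted at both depths with a reporter. Four-week sections will be stained for HT7, Wfs1 and reelin.

Because CA1 pyramidal neurons carry Cre, we will also probe for human MAPT mRNA in situ. Clear entorhinal signal, with transcripts in only around 5% of tau-positive CA1 cells, will support transfer for the majority.

Dentate labeling will prompt a depth review if its source cells express Wfs1, and a driver and vector review otherwise. The comparison will proceed only after both pilots show CA1 labeling, relative dentate sparing and few transcript-positive CA1 cells.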